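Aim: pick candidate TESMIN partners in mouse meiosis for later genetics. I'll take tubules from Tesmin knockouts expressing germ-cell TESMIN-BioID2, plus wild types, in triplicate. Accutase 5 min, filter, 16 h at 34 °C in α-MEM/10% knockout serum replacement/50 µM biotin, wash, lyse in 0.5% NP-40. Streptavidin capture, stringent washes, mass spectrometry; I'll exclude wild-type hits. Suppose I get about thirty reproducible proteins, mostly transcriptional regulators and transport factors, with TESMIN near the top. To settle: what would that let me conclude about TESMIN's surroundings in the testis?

Let's follow the cells and ask when the label goes on. Most of it accumulates during 16 hours in culture, after Accutase and filtering have removed Sertoli contacts and favoured cells that detach easily. Could we be mapping a stressed TESMIN? It is a cysteine-rich, zinc-binding protein that moves between cytoplasm and nucleus, so metal loss or oxidation could matter. However, Accutase's proteases and EDTA act briefly and outside the cell, 34 °C suits spermatocytes, and α-MEM with serum replacement supplies nutrients, albumin and antioxidants, although it doesn't replace Sertoli support. To overturn the list, culture would have to relocate much of the TESMIN or kill most expressing cells. Some loss and drift are likely, but spermatocytes generally tolerate overnight culture.

Next come capture and lysis. Leftover biotin would compete for streptavidin, but we wash it out, and good recovery argues against serious competition. Stringent bead washes remove most unlabelled passengers. The 0.5% NP-40 matters more, because it can leave tightly bound chromatin and synaptonemal complex proteins in the pellet. That can cost us real neighbours, but it doesn't invalidate those recovered.

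Finally, wild-type subtraction removes naturally biotinylated carboxylases and bead binders, but not bystanders labelled by any ligase in that compartment. That could explain several hits, especially transport factors, which might also be TESMIN's real carriers. TESMIN's high rank mostly reflects self-labelling.

So we have a reasonable shortlist for genetics: extractable proteins that came within roughly 10 nm of the fusion in cultured testicular cells. It suggests that TESMIN works near transcriptional machinery in the testis, without establishing direct binding, a single complex or the absence of other partners. We should favour several subunits of one complex, and confirm that the fusion rescues meiosis and keeps its localisation after culture. Proximity ligation on testis sections would then test our favourites in intact tissue.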